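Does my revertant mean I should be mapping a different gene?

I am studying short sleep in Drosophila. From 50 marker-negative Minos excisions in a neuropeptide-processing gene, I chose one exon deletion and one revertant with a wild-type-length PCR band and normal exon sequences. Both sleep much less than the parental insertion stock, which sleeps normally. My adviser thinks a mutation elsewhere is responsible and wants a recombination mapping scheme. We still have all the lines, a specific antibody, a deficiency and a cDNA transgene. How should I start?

An excision line can have a normal band and perfect exons and still make no detectable protein. Your two short sleepers might both be mutants of the original gene, in which case mapping would lead you back where you began. Find out by measuring protein before designing those crosses.

1. Check that your antibody gives strong staining in wild type and none in a known null or homozygous deficiency embryos.
2. Stain brains from all 50 lines, using homozygotes or excision-over-deficiency flies, alongside positive and null controls. Exclude nothing because of its PCR result.
3. On unsaturated images, take the mean intensity of the expressing region and subtract background from the same image to get S. Compute (S_line − S_null)/(S_control − S_null), and judge reductions against the spread among control brains. Keep reproducibly low lines, plus some normal ones as possible controls.
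4. Cross the low lines and both short sleepers to the deficiency, and to an independent null if one exists. Compare staining and sleep with the corresponding heterozygous controls. Where complementation fails, test whether the cDNA restores sleep.
5. Sequence the full locus, including every intron, from those lines, the parent and a precise excision that stains and sleeps normally. That comparison distinguishes new changes from differences your strain already had.
6. If you find just a small noncoding change, look at its conservation among Drosophila species. Conservation suggests a regulatory role but does not prove causation, and a rearrangement could have escaped you. Keep a genetically confirmed allele either way.

If your "revertant" lacks protein, fails to complement and is rescued, it supports your original gene and you need a new control. Confirm the result with an independent allele, since absent staining does not establish a complete null. If it stains normally and complements, mapping becomes reasonable. Evidence for these hidden alleles is limited to one characterized case, so let your own staining and crosses decide.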